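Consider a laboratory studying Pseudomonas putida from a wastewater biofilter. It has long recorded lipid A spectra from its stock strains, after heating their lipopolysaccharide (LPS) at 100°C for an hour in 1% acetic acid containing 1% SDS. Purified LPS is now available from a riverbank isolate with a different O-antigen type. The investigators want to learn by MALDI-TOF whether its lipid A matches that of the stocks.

The different O-antigen is what catches a specialist's eye. It hints that the core, which contains the acid-labile bond, may also differ. Members of one species can vary enough that one needs about four times the acid, detergent and heating time. Evidence for such resistance is sparse, its cause is unsettled, and a new serotype may cleave normally, so the isolate must be tested.

Simply recording a spectrum will not settle the matter. Intact LPS gives almost no signal, and whatever lipid A is freed can yield convincing peaks without representing the rest.

Set aside extra LPS and a day or two. Treat a little in the usual way, together with a stock known to cleave. Separate equal quantities of hydrolyzed and unhydrolyzed material by SDS-PAGE, add a lane of the latter diluted tenfold, and stain with silver. Cleavage abolishes the O-antigen ladder, and a remnant paler than the diluted lane implies that about nine-tenths or more has reacted. For rough LPS, track the intact band or use thin-layer chromatography. If cleavage is complete, the usual conditions stand.

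A persistent ladder calls for a time course. Bring acid and SDS to 2% each, heat at 100°C, and withdraw gel samples every hour for about four hours. Should that fail, repeat at 4%. Prepare the main sample with the least severe treatment that eliminates the ladder, leaving the stocks on their original protocol.

Any escalation requires confirmation. Hydrolyze independently purified LPS in 1 M (6%) acetic acid at 100°C for 1.5 to 4 hours, and compare the two spectra.

Before attributing differences to biology, inspect them for loss of phosphate (80 Da), aminoarabinose (131 Da) or acyl chains. Both acid routes could inflict the same damage, which can be exposed by treating a readily cleaved stock under both ordinary and stronger conditions. State each strain's treatment in the report.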